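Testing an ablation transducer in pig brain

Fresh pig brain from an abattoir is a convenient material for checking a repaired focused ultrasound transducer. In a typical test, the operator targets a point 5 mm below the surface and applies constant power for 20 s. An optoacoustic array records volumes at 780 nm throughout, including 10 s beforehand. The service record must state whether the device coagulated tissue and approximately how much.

Outlining the brightest voxels in the final frame can select warm surroundings and miss the lesion itself. Heat strengthens the signal, but coagulation increases scattering and probably shades the core, which can peak and fade under continued power.

Look instead for where the rise breaks off. Express voxels as fractional changes from their baseline medians, and reject those that drop immediately as probable artifacts. Average within shells 0.25–0.5 mm thick around the focus, using r = √(x² + y² + (z/h)²), where z is the beam direction and h is axial focal width divided by lateral width.

Fit A(1 − exp(−t/τ)) to each shell, omitting all cooling frames. A clear rise that is interrupted, together with R² below 0.95, indicates probable coagulation. The inner and outer radii of the outermost affected shell give a coarse volume range through V = (4/3)πhr³.

Laboratories have not seen this behavior consistently. Before using it to pass equipment, verify the signal's direction and the cutoff against pig brain histology, and check that unexposed tissue gives flat traces.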